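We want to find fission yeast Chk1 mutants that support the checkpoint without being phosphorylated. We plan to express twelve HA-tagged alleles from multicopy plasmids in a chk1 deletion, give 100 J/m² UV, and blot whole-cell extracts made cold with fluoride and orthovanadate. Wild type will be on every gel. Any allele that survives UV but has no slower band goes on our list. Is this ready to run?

Phosphate loss during lysis is the usual fear, but your cold buffer and inhibitors address that. My concern is that a test validated on a strong responder will decide whether weaker ones respond at all. Anything under its threshold looks like background, so "less" gets recorded as "none". Embryonic neurons offer an example: stripes of a guidance protein strong enough to repel one population can leave another looking indifferent, although it gathers on more concentrated stripes.

Your strong responder is wild type. Multicopy expression already reduces the fraction of Chk1 that shifts, and a mutation can take it out of sight while survival stays normal. Your list would therefore collect weakly phosphorylated alleles and present them as independent of phosphorylation.

Add a stage before you start, because a missing shift cannot establish missing phosphorylation, even beside a shifting wild type. For each apparent negative, immunoprecipitate the tagged protein from 10 mg of extract, with and without UV. Split the eluate between two 8% gels, and probe one blot for phospho-S345 and the other for the tag. Count any reproducible induced band as positive, however faint. List an allele as having "no detectable S345 phosphorylation" only if that band is absent, recovery matches wild type, wild type responds, and S345A and empty vector give no phospho-signal.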